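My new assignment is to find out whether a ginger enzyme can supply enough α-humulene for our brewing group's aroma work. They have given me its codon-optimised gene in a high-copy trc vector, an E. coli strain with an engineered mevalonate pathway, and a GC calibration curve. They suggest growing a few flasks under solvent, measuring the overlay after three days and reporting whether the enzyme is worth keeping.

A quick verdict could blame the ginger enzyme for a low titre when the cells simply contain too little of it. I cannot count on codon optimisation to make trc adequate, and any farnesyl diphosphate (FPP) left waiting will also restrain mevalonate kinase.

My starting design will therefore have the synthase on its own ColE1-type plasmid under T7. I need a DE3 derivative of our strain to transcribe it, and I want the FPP pathway at moderate strength, under lacUV5 on p15A. The supplied trc vector becomes my reference in that identical background. I will vary IPTG, although it moves both modules together, and read the overlays at 24, 48 and 72 hours, correcting for solvent loss and converting to culture volume.

I should promise nothing yet. Tripling is possible for some synthases, but a plant enzyme might gain only a fifth or so, and too few have been examined to predict from origin. If FPP remains high under T7, I will check solubility and consider slow catalysis before giving the brewers my answer.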